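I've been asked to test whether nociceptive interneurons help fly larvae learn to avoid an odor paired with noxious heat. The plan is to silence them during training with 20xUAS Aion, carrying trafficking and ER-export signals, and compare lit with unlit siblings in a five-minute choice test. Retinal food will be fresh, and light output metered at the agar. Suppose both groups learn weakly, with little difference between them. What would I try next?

Too little retinal or light would be everyone's first guess, but fresh food and a metered lamp should cover that.

Both groups, however, would carry lots of a protein optimized for reaching the cell surface. A tool supplied that generously may interfere even while idle, possibly by leaking or by overloading the cell. Whatever it takes away beforehand can't be taken away again on activation.

This form of Aion at 20xUAS is known to impair behavior before silencing in these interneurons. Whether that extends to learning is only my suspicion. If it does, my unlit larvae would already receive a weakened punishment signal, and I'd wrongly decide that the neurons hardly matter. Adding more opsin could make things worse.

So my next experiment would put unlit, retinal-fed experimental larvae beside driver-only and effector-only controls. If all learn poorly, I'll work on the training. If only the experimental larvae do, I'll block stray light, which a slow channel integrates over minutes, apply 595 nm closing light and repeat. A deficit surviving that means reducing expression.

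Better still, I'll propose starting Aion at 5xUAS, in the same landing site, since that suffices to inhibit these cells. I wouldn't do this with KCR1, whose validated starting point is 20xUAS. The new line should learn normally unlit, and I'll confirm that before interpreting any effect of light.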